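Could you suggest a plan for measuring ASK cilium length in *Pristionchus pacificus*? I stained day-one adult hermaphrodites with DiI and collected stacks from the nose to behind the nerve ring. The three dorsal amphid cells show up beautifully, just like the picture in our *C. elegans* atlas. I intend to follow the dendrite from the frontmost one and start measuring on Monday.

Those measurements would probably describe ADF under the name ASK. Your species fills putative ADF and leaves ASI dark, so the row matches the atlas only in appearance.

First find the cell whose axon avoids the amphid commissure, reaches the nerve ring from the side and forks up and down. That is ADL, and it should be hindmost. Step forward one cell to the likely ASK, follow its dendrite and measure its single cilium. Keep your trace clear of the swollen base bearing two cilia, which belongs to the frontmost cell.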